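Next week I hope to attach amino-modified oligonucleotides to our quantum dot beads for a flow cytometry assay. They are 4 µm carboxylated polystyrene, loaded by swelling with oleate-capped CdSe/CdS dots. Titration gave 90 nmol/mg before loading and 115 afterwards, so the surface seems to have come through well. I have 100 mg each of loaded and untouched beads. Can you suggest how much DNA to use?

Measure the loaded beads' capacity with a releasable reporter first, then optimize DNA input with that as the ceiling on attachment. Your 115 nmol/mg does not show that the surface survived. These dots concentrate on the outside of the bead and likely block carboxyls, while their oleate appears to boost the titration. You may have only a third of the untouched beads' coupling capacity, although that estimate is thinly supported.

1. Run both bead types in replicate at 5 mg per tube, adding no-EDC and solvent-only swelling controls.
2. Activate in pH 5 MES with excess EDC/sulfo-NHS for an hour.
3. React overnight in pH 8 phosphate with the disulfide-bearing amine N-APPA, at increasing doses to demonstrate saturation.
4. Wash well, then incubate in 4 mM TCEP for 45 minutes.
5. Pellet the beads so they cannot distort the reading, pool the supernatant with two washes, and measure at 343 nm.
6. Convert to nmol/mg using 10⁶AV/(8,000lm), where A is absorbance minus blank, V is milliliters pooled, l is the path in centimeters and m is milligrams of beads.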